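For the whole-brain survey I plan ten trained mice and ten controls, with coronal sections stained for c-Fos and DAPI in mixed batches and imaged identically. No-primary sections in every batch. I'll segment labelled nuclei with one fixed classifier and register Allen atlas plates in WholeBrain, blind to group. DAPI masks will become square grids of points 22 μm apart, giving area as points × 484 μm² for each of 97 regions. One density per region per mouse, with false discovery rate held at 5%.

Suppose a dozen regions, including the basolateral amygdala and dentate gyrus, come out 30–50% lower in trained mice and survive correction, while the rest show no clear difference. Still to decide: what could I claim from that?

Point counting estimates area by giving each grid point one 484 μm² square. Error arises only along the edges, where overestimates and underestimates largely cancel. A region of 0.5 mm² holds about 1,000 points, and even 0.1 mm² holds about 200, so grid error should be a few percent at most for regions of that size.

Could the fitted atlas outlines distort the densities enough to matter? With counts unchanged, a 30–50% fall would require areas to be overestimated by about 43–100% in trained mice alone. Registration is blind and the procedure is identical, so imperfect boundaries should affect both groups alike. They may add scatter, but they won't produce a gap that large. Mixed batches and one fixed classifier give the counts similar protection.

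I can therefore claim that trained mice had 30–50% lower densities of c-Fos-positive nuclei in these twelve regions, including the basolateral amygdala and dentate gyrus. This is consistent with fewer neurons being recruited there in the period before tissue collection. I'll report each effect with its confidence interval and adjusted p value, and describe the other 85 regions as showing no clear difference, since ten mice per group can miss modest changes. The summary will say that training was associated with reduced c-Fos expression in a subset of brain regions.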